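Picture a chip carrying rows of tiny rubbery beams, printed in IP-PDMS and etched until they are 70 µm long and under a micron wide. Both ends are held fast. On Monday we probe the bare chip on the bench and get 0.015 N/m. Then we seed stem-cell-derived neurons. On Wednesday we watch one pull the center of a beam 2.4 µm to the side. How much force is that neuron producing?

You probably multiplied and got 36 nanonewtons. But neurons typically pull with about five to eleven, so let's question the spring. On Monday it stood in air. On Wednesday it was submerged, and that alone can remove about five sixths of its stiffness. The incubator's warmth and the two days of waiting contribute very little. Our provisional answer is therefore six nanonewtons. I say provisional because that factor is known for just one material, shape and etch.

Could we calculate our way out? Unfortunately, the wet beam can be about three times stiffer than a simulation without prestress says, and eight times stiffer than the simple bending formula says. Perhaps shrinkage tightens it like a guitar string and liquid partly slackens it, though that idea is untested. So we measure in liquid, and we don't multiply the result by a large-deflection factor meant for untensioned beams.

Here is how you do it. Print your beams close to the chip's edge, and stand the chip at ninety degrees so the AFM presses the way the cells pull. Pick a calibrated tipless cantilever whose stiffness, k_c, is within a factor of three of what you expect for the wet beam. With everything submerged, press slowly on the rigid substrate and then on the beam's center. The first slope divided by the second is S, and k = k_c/[(S − 1)cos²θ], where θ is the cantilever's tilt.

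Do it again in warm medium across the length of your experiment. Push as far as the cells do, or you are merely assuming linearity. If the curve bends, read forces from the curve.

Now measure deflection while the cells are alive, since fixation and drying can warp beams. Look for one cell per beam and recoil when it lets go. At the center, treat the pull as a point load and use F = kδ. Nearer a support, allow for a stiffer response.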